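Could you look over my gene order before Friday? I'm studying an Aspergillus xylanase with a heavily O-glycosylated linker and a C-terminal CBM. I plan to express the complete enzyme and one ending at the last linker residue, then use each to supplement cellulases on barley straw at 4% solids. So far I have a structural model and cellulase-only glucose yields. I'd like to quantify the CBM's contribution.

Order a third gene encoding just the catalytic domain. Your planned truncation keeps a glycosylated tail that could impair straw hydrolysis and exaggerate the CBM's importance. Use your model to stop several residues beyond the last catalytic helix, as a tight boundary can lower stability.

Titrate all three to matching glucose yields, in moles. Divide the domain-only dose by the complete enzyme's for the net benefit of CBM and linker. Published experience varies, so check the tail yourself: if the tailed version needs clearly more than the domain alone, report that penalty separately.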